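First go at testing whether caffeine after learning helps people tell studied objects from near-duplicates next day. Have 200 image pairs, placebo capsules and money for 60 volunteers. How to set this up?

I'd run a double-blind, randomised study with 30 people per group, giving 200 mg caffeine or placebo immediately after learning and testing 24 hours later. Any benefit is uncertain, and this gives 80% power only for a large effect (d about 0.74). If you can afford four visits each, a crossover a week apart is more sensitive, but halves the items per condition and loses the surprise test.

- Recruit adults with low to moderate caffeine intake, to limit withdrawal. Get ethics approval and screen for pregnancy, heart problems, high blood pressure, anxiety disorders and interacting medication.
- Have a pharmacy match the caffeine capsules to your placebos, and a colleague hold the allocation, stratified by habitual intake.
- Run mornings only, to protect sleep. Ask for no other caffeine from the previous evening until after the test, and take saliva before dosing and at test if affordable.
- Split the pairs into 65 repeats, 65 lures and 65 foils, leaving five for practice. Rotate sets across roles, balancing similarity.
- On day one, show the 130 study objects for 2 seconds each with a half-second gap, asking for indoor/outdoor judgements without mentioning memory. Give the capsule and observe for an hour.
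- On day two, show all 195 items with old/similar/new responses on labelled keys, explaining "similar" the same way to everyone. Record sleep, side effects and which capsule they think they had.

Preregister one primary outcome, the proportion of "similar" responses to lures minus that to foils, and report the group difference with its confidence interval. Don't count "new" responses to lures as successes, since they can mean the original never came to mind. Also report hits minus foil false alarms, to see whether any benefit is specific to detail. Forced choice between original and duplicate is better if response bias is your main concern.

Pilot on six to eight unpaid colleagues without capsules, using the full 24-hour delay. Lures that work immediately can be at floor the next day. If so, lengthen exposure or show each object twice.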